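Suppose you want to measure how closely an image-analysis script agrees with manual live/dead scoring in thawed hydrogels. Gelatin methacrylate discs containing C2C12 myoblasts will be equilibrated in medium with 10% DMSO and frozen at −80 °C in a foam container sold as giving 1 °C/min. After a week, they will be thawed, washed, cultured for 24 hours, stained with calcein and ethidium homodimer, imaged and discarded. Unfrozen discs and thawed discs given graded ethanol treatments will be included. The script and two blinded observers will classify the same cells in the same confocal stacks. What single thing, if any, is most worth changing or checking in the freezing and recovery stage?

The quantity I'm after is agreement between a script and two observers looking at identical cells. Freezing and recovery matter only if they make that comparison unfair or leave me without suitable cells to classify.

My first thought is the cooling rate. A foam container gives only approximately 1 °C/min, and the discs may cool differently from the vials it was designed around. DMSO may also reach their centres unevenly, and a week at −80 °C may cost a little viability. Each could change how many cells survive, but the script and observers would all see the same outcome. I'm making no claim about survival at a particular cooling rate, so a thermocouple trace wouldn't alter my interpretation.

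Could survival be so extreme that agreement becomes trivial? If nearly every cell were alive, a script that always said live would look excellent. The graded ethanol treatments supply dead cells and mixed populations, however, and if freezing kills nearly everything, the unfrozen discs supply live ones. Both classes are represented either way.

Next I consider the 24 hours of recovery. Some dead cells may disintegrate and some survivors may divide, which would bias an estimate of survival at thawing. But a vanished cell is absent for every scorer. Cells dying slowly may carry both stains, and ice damage may scatter light or raise the background. Those could reduce agreement, yet they are real features of thawed hydrogels and belong in the test. Likewise, dye leakage or further death between scorings can't create disagreement, because everyone works from the same saved stacks.

Finally, the discs are discarded after imaging, so no later experiment depends on the myoblasts retaining their ability to grow or differentiate.

I see no appreciable risk to the agreement measurement from this stage, and I would freeze and recover the discs as planned.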